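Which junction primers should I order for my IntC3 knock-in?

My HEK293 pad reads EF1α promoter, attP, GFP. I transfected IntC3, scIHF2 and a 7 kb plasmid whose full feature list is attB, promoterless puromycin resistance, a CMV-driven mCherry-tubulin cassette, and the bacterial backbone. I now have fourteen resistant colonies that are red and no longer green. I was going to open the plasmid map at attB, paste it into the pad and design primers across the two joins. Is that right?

Yes, go ahead. The case that needs a different map is a donor carrying attL as well as attB, because IntC3 then tends to join the pad to attL and bring in the whole plasmid from that point. Your feature list has attB as its only att site, so ordinary attP × attB recombination is what to expect.

1. Open the circle at the attB crossover and read all the way around. With the pad written as POP′, exchange with BOB′ gives POB′ (attR) upstream and BOP′ (attL) downstream:

   genome – EF1α – attR – puromycin resistance – mCherry-tubulin cassette – backbone – attL – GFP – genome.

2. Confirm on this drawing that the resistance gene faces the same way as EF1α. It should take over the promoter that used to drive GFP, which fits your colonies. Their phenotype still only makes them candidates, especially as the CMV cassette can glow from anywhere in the genome.

3. For the upstream join, order a forward primer in EF1α and a reverse primer in the resistance gene. For the downstream join, order a forward primer near the end of the backbone and a reverse primer specific to GFP. Run parental DNA and donor plasmid as negative controls.

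4. Run the EF1α and GFP primers together as well. A short empty-pad product from a junction-positive colony suggests a mixture of cells, provided your line has a single pad.

5. Subclone the positives and sequence both joins, looking for attR and attL. Use overlapping PCRs to confirm the order of the parts between them.

6. Check copy number by Southern blot, using a donor probe and a digest that yields a fragment reaching into neighboring genomic DNA.

The backbone will be present, since a single crossover inserts the entire circle. If that matters for your imaging, you would need to flank it with loxP or FRT sites and verify its excision afterward. Otherwise, order the primers as planned.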